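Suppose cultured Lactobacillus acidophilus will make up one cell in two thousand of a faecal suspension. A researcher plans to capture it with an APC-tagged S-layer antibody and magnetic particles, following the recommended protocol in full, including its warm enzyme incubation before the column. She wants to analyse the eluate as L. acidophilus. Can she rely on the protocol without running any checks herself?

Most people would simply copy the recipe: after bead binding and washing, incubate in 0.25% (w/v) trypsin-EDTA for 15 minutes at 37 °C, then load. That reduces co-captured species and preserves capture when cultured L. acidophilus forms about a tenth of the community. To see why she needs more, consider how an eluate arises.

Let f be the target's starting fraction, r its recovery, and c the fraction of other cells retained. Then

purity = fr / [fr + (1 − f)c].

At one in ten, there are nine other cells per target. At her abundance there are about two thousand, so unchanged r and c would give over two hundred times as many contaminants per captured target. If contaminants mainly ride on target cells, as seems probable, c would fall too. She therefore has to measure the outcome.

She should split one labelled sample and treat only half, examine all eluates and flow-throughs by cytometry, and plate and 16S-sequence both eluates. She should keep the incubation if it improves purity without sacrificing recovery.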